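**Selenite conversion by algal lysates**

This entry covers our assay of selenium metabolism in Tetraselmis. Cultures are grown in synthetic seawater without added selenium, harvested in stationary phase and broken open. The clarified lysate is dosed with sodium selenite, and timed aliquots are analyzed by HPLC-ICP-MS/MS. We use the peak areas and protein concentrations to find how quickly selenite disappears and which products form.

Use ordinary isotonic saline for this harvest. Phosphate washes are called for when intact cells have grown in selenite, because some clings to their surfaces and is later mistaken for an internal pool. Here, selenite is first added after the cells are broken, so there is no surface load to remove.

1. Centrifuge the culture at 4 °C, since cooling helps preserve enzyme activity.
2. Wash the pellet twice in cold saline matched to the medium's osmolality. This dilutes spent medium without osmotic shock.
3. Lyse the cells in assay buffer on ice and spin out the debris, so that aliquots are uniform.
4. Measure protein, so that rates can be compared between preparations.
5. Reserve some undosed lysate to establish the selenium background.
6. Dose the remaining lysate, a heated lysate control and a buffer control equally. The controls reveal losses that do not need active enzymes.
7. Analyze each timed aliquot promptly, because reactions can continue while it waits. Report the initial rate of selenite loss per milligram of protein alongside the control rates.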